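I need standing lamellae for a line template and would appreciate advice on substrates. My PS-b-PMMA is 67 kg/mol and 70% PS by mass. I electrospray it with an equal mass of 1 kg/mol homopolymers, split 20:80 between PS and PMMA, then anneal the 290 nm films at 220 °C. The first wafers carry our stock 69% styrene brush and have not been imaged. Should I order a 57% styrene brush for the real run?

Examine the wafers you have, since they may already carry standing lamellae. The familiar 55–60% styrene window belongs to neat copolymers and can mislead at your loading.

Your total PS fraction is 0.5 × 0.70 + 0.5 × 0.20 = 0.45, just below the 0.46–0.60 range where cylinders give way to lamellae. Half homopolymer should order well, but avoid adding more, because PMMA-rich additions can bring disorder as early as 52%.

Very short chains probably gather at the substrate because chain ends favor a wall. Flat lamellae with PS against the brush would shut out your abundant PMMA homopolymer. Upright lamellae admit both additives, so I expect mostly vertical domains, even across 290 nm.

Collect GISAXS patterns, tracking the primary peak q* from a few lower loadings. Look for in-plane peaks at integer multiples of q* with no ring. Then image a cross section, since flat lamellae can hide behind the beamstop and mixed orientations are possible. This expectation rests on one brush composition, so any 57% brush would need testing with your actual blend.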